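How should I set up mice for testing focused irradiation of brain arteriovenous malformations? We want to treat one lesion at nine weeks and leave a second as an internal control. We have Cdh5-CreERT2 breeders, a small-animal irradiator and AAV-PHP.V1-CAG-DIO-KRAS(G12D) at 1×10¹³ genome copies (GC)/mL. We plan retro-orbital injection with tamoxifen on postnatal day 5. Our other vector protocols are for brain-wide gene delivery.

Best answer: Your available recipes serve a different goal from yours, and adapting a recipe tends to preserve its hidden assumptions. In earthworm testing, the moisture percentage that suits artificial soil leaves natural soils too dry, because their fine pores grip water. The cure is to measure what the worms actually experience.

Your equivalent is lesion number. Delivery protocols seek coverage, whereas occasional initiating events are probably enough for you, so trimming those doses will overshoot. Even 1×10⁹ GC produces nearly 60 lesions and reduces survival, spoiling your paired design.

For roughly two lesions and adult survival, start at 3×10⁷ GC. Dilute in PBS with 0.001% Pluronic F-68, first 1:100, then 1:10, then three parts to seven parts diluent. Inject 10 µL, and give 100 µg tamoxifen subcutaneously. Check your lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC. Assuming Poisson counts, only about 57% of brains will have two or more lesions, so enrol accordingly.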